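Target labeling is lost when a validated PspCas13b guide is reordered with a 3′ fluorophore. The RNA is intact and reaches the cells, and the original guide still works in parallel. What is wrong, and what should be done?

The fluorophore is most likely interfering with guide folding or loading, though the mechanism is unproven. PspCas13b guides carry their direct repeat at the 3′ end, so the dye sits on the part the protein must grip.

Reorder the guide with the dye on the 5′ spacer end, using a short linker and HPLC purification, and otherwise match the original exactly. Specify an unmodified repeat with a free 3′ hydroxyl. Cy3 is a good choice and can itself improve labeling at the 5′ end. Check the order first, since a misplaced repeat or added modifications within it might also impair binding.

To confirm, compare both guides in a native gel shift with the protein. Poor shifting of the labeled guide indicates failed loading, while normal shifting suggests impaired target binding or dye-driven sequestration in cells.

If the 5′ version also fails, try a more hydrophilic dye, or use the original guide with fluorescent dPspCas13b.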